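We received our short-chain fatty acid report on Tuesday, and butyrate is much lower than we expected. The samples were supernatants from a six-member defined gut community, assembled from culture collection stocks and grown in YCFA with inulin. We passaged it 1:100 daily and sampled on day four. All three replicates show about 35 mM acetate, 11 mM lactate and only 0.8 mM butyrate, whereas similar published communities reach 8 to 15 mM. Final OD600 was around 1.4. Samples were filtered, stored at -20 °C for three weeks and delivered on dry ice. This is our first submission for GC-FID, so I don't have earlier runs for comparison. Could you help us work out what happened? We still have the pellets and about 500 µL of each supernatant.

My best bet is that your butyrate producers were lost or suppressed during passaging. Leftover lactate with little butyrate suggests that the inulin fermenters grew but cross-feeding failed. Your storage and shipping were fine.

There are three causes worth considering, likeliest first.

1. The producers washed out. Daily 1:100 transfers require 6.6 doublings a day, which is demanding for strains that lag or encounter oxygen. Use actively growing precultures and medium reduced overnight, inoculate five to ten times more of the producers, and transfer 1:20 every 48 hours.
2. The cultures became too acidic. Lactate use falls off below about pH 5.5, which also encourages washout. Start at pH 6.8, reduce inulin to 2 to 4 g/L, and add 50 mM MES if necessary.
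3. The producers are present but poorly fed. Anaerostipes and Anaerobutyricum convert lactate to butyrate, whereas Faecalibacterium and Roseburia generally don't, and inulin use varies by strain. Add a lactate user if you lack one, or try shorter fructo-oligosaccharides.

First, spot 20 µL of each supernatant onto narrow-range pH paper. Then run species-specific qPCR or 16S sequencing on the pellets. Scarce producers at a pH near 6 or above suggest washout or failure to establish, a low pH implicates acid, and abundant producers at a reasonable pH point to substrate or measurement problems.

Ask the facility for its butyrate standard recovery and how it measured lactate, which usually needs derivatization or a separate assay. If doubts remain, have it spike an aliquot with 5 mM butyrate. Standard YCFA already contains about 30 mM acetate, so your net production may be small.

Next time, include uninoculated medium and each producer alone in YCFA with glucose to check the stocks, and save pellets, supernatants and pH readings at every transfer. If the producers work alone but still disappear, establish them for 12 to 24 hours before adding the other members.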